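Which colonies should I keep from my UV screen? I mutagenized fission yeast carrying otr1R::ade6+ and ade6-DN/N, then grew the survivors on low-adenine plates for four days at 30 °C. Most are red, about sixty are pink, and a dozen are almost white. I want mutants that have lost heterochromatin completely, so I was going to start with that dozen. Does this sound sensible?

Start with the pinks. The color of complete loss depends on the endogenous ade6 allele. Cells lacking Clr4 are faint pink to nearly white with ade6-m210, but distinctly pink with your ade6-DN/N. Plate the parent and an ade6-DN/N clr4∆ reporter strain beside your candidates, and keep those matching clr4∆. Whiter does not mean more complete loss. Your dozen could be chaperone or transcription mutants, or have silenced a gene needed to make the pigment. Results differ between labs, so check the shade on your own plates before discarding anything.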